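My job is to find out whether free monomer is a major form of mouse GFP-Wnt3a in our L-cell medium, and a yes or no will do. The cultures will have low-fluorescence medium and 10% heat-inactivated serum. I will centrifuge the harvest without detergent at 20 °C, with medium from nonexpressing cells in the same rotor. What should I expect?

Albumin-associated background at 4.2 S could pass for monomer, but the nonexpressing control takes care of that.

The serum gives me more pause, because routine temperature treatments can selectively remove a function. Frozen uptake vesicles, for instance, can yield membranes that bind viruses but no longer fuse with them. Heating serum at 56 °C does reduce the 7 S Wnt3a–afamin complex, probably by damaging afamin. To change my answer, though, that would have to leave Wnt3a as monomer. It ends up mostly in large assemblies instead, and monomer is negligible either way.

I will use our usual serum and expect the answer to be no. I should see a weakened 7 S peak and mainly high-molecular-weight material. Those assemblies hold about half the signal even with intact afamin, and appear active and dissociable by Wnt-binding proteins, so their abundance gives me no reason to repeat the run.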